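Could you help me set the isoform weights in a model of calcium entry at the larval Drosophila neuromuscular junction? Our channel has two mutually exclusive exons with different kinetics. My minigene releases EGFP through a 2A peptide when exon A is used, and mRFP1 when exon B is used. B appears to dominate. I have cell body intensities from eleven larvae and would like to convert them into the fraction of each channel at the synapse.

The customary shortcut is to enter somatic red/(red + green) as the B fraction, but this assumes that the colors are detected equally and that one ratio holds throughout the neuron. In larval motor neurons, terminals can favor the dominant exon more strongly, despite nuclear splicing and soluble fluorophores. Expect B to remain ahead there, probably by more. Support comes from a single gene, so you must measure the difference yourself.

1. Make a partner construct in which B is green. Whichever fluorophore lies upstream must have no stop codons when read out of frame. EGFP and mRFP1 are suitable, but TagRFP-T is not.
2. Image cell bodies and terminals of the same identified neuron in both lines. Hold settings constant and exclude mRFP1 clumps.
3. Calibrate the two locations independently. With R1 as red/green from your original and R2 as green/red from the partner, molar B:A is sqrt(R1 × R2). Red's relative detection efficiency is sqrt(R1/R2), which should be similar across cell types. If you model several types, compare them at the same location.
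4. For every animal, compute D = log2[(terminal B/A)/(somatic B/A)], and test each line two-sided. An exon-linked shift has the same sign in both lines, while a color artifact flips. Average the two line means for the color-independent shift, and halve their difference for the color effect.
5. Repeat with sparser expression and several background estimates, since neighboring cells and errors in the dim channel can mislead both constructs alike.

Neither calibrated ratio is yet a synaptic channel fraction. The cause of the shift is unknown, accumulated fluorophores may misrepresent native proportions, and a soluble marker cannot locate a membrane protein. Run the model over a broad range of weights for now, and fix them using isoform-specific tags on the endogenous channel.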